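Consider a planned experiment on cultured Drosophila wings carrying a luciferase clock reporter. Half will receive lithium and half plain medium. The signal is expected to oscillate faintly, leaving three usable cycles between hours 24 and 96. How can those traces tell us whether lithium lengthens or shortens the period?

A marker, such as a trough, occurs in cycle k at t(k) = a + kT + e(k), where a is its starting phase, T is the period and e(k) is any displacement by noise or changing shape. Averaging the intervals between n occurrences gives

estimated period = T + [e(n) − e(1)]/(n − 1).

With three occurrences, a two-hour change in displacement becomes a one-hour error. Each marker has its own displacements, so treatment differences can take opposite signs. Such reversal occurs in nobiletin-treated MCF7 Bmal1:luc cells, although this algebra does not establish its cause. In wings, check for it.

Since markers mean little without a rhythm, first apply an FFT test (p < 0.05) after exponential de-trending. Since one marker cannot reveal its own error, compare several. Subtract a 24-hour moving average from the raw traces, smooth over 3 hours, and estimate period from peaks, troughs, both directions of mean-crossing and a damped cosine. Test each lithium effect with 10,000 permutations and Bonferroni correction.

Accept a direction when both groups are reliably rhythmic and several estimators significantly agree, unopposed. When significant signs conflict, assign none.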